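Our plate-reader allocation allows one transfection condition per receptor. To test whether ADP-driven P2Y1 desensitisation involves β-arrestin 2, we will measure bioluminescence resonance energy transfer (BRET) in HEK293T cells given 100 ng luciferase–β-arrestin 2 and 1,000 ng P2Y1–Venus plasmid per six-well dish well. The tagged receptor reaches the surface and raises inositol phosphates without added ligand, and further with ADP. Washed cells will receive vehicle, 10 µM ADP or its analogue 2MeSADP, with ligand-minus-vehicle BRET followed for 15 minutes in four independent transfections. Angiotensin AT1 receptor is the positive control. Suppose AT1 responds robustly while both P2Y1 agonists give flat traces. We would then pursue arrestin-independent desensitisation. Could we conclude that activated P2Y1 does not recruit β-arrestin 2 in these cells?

The proposed inference depends on what a flat ligand-minus-vehicle trace can exclude. Failed delivery of receptor to the surface and inactive ADP are ruled out by the localisation and inositol phosphate data. Agonist breakdown is unlikely to erase the early response to 10 µM ADP and a more potent analogue. AT1 shows that the arrestin donor and the reader work, although it cannot establish that the P2Y1 tag is favourably oriented.

The vehicle wells deserve more attention, because the receptor already signals without added ligand. This could be constitutive activity, but HEK293T cells also release ATP, particularly when handled, and surface enzymes convert it to ADP. Washing removes accumulated nucleotide while provoking fresh release. Some of the receptor is therefore likely to be active before the measurement begins.

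Where would the labelled arrestin be by then? The tenfold plasmid excess is expected to make receptor abundant relative to donor, so even a modest active fraction could hold much of the recruitable arrestin, at the surface or in endosomes. Added agonist would activate more receptors but find little further donor to recruit. Vehicle and agonist wells would both contain recruitment signal, and subtraction would remove it.

The further rise in inositol phosphates does not dispose of this possibility, since G protein signalling and arrestin binding need not saturate together. Nor does AT1, whose agonist is not released by washing. Raw BRET alone would also be ambiguous, because abundant Venus produces bystander transfer.

Flat traces would thus show only that added agonist causes no detectable increase, and would not justify pursuing arrestin-independent desensitisation. I recommend keeping the single transfection condition and splitting its cells for two additions. Treat one portion with apyrase during expression, then wash it out just before stimulation, to see whether an agonist response emerges. Treat another with the P2Y1 antagonist MRS2500 and compare unsubtracted BRET with vehicle. A restored response or an antagonist-induced fall would point to recruitment that the original design had concealed.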